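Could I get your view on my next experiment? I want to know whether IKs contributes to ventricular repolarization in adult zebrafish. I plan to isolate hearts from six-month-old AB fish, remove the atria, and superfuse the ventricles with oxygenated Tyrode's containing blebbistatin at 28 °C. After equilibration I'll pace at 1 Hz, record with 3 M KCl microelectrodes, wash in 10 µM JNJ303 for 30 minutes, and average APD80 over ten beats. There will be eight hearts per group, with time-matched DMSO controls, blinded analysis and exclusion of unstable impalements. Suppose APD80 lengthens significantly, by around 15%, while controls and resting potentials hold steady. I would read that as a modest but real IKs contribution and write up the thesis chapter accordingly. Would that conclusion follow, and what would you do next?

Consider what the ventricle is exposed to during those 30 minutes. It could deteriorate through limited oxygenation, accumulate blebbistatin effects or continue adapting to pacing, and each could shift APD80. Your time-matched DMSO hearts share all of these, however, and steady resting potentials argue against damage or substantial IK1 block. Pacing removes rate changes as an explanation. I would therefore believe that JNJ303 caused the prolongation.

The difficulty is which channels the drug reaches. JNJ303 blocks mammalian IKs at roughly tens of nanomolar, so 10 µM is more than a hundred times the half-blocking concentration. At that level it approaches the range where it also inhibits hERG, and a lipophilic compound has ample time to partition into the myocytes during your wash-in. Zebrafish ventricular repolarization depends heavily on IKr, so even partial block could plausibly produce a 15% prolongation while leaving the resting potential untouched. Vehicle controls cannot distinguish that from IKs block.

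Your pacing rate adds to the ambiguity. At 28 °C, 1 Hz is roughly half the natural heart rate or less. Long pauses allow IKs to deactivate between beats, while prolongation from IKr block tends to be greatest at slow rates. Nor can you assume mammalian potency, because JNJ303 sensitivity depends on KCNE1 partnering the channel, and zebrafish channels may differ in composition. A missing response at low concentrations would therefore not prove that IKs is absent.

I would not yet write this up as an IKs contribution. I am confident that the experiment cannot establish one, although the current may well exist, and the risk of IKr block is substantial. I would make two additions. First, voltage-clamp zebrafish ventricular myocytes to test whether 10 µM JNJ303 reduces the E-4031-sensitive tail current. Second, repeat the APD measurement with a structurally unrelated IKs blocker, such as HMR 1556, at a concentration you confirm spares IKr. If IKr is spared and both drugs prolong the action potential, your conclusion becomes well supported.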